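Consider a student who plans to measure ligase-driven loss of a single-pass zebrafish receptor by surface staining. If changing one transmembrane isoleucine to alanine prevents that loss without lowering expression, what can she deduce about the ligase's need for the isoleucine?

A substitution both removes a side chain and creates a new helix. Resistance could therefore reflect either something missing or something newly obstructive, and staining looks the same in both cases.

If isoleucine is required, other helices lacking it must also resist. One susceptible helix without it thus refutes the requirement.

Hence she should replace the entire segment with equal-length polyvaline, retain the flanks, and compare it with wild type and her mutant, with and without ligase. If it reaches the surface and is still downregulated, she should conclude that the changed residues, including isoleucine, are not required.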